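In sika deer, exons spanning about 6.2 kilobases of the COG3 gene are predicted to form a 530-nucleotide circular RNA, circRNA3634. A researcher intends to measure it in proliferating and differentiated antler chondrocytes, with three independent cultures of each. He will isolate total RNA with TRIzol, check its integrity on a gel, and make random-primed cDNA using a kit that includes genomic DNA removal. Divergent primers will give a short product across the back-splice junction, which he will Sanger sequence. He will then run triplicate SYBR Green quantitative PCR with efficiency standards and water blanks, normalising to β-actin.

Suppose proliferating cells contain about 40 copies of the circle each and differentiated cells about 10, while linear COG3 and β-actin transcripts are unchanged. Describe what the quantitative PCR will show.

Divergent primers face away from each other on linear COG3 cDNA but converge across the back-splice, so their product reports the circle. TRIzol recovers circular RNA, and random priming copies it without requiring a poly(A) tail. The 6.2 kilobases describe the genomic span, including introns, and have no bearing on amplification from the spliced 530-nucleotide circle.

One possible distortion is that reverse transcriptase can travel around a small circle more than once, producing several junction copies per molecule. This could inflate an absolute count, but it would alter the ratio only if it differed between the two cell states. With the same circle and the same reaction conditions, it should cancel.

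Another is that template switching on linear COG3 could create junction-like cDNA, adding a constant background that compresses the difference. A background equivalent to five copies per cell would reduce fourfold to threefold. Such events are normally rare and seldom reproduce an exact splice junction, so that much background is unlikely, particularly with a clean Sanger trace and a single melting peak.

Low abundance should not be limiting either. Assuming roughly 10 to 20 picograms of RNA per cell, a reaction containing cDNA from 10 nanograms represents 500 to 1,000 cells. Even differentiated cultures would contribute thousands of circles, comfortably above the range where sampling noise matters.

The quantitative PCR should therefore show about fourfold less circRNA3634 in differentiated cells. At near-perfect efficiency, their junction product will cross the threshold about two cycles later, while β-actin will cross at essentially the same cycle for equivalent input. The ΔΔCt will be about +2, giving relative expression of about 0.25 with proliferating cells set to 1. Both states should yield the same junction product, water blanks should show no specific amplification, and linear COG3, if assayed separately, will be unchanged.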